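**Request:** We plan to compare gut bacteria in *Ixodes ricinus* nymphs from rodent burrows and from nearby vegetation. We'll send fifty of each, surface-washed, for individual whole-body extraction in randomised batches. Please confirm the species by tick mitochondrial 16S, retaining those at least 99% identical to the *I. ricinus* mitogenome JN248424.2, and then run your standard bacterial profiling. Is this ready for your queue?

**Reply:** Your inclusion step asks whether each sample resembles one record, with no other candidates on offer. A filter like that selects whatever the record really is. If its name is wrong, it admits the wrong material, and the high scores make the selection look verified.

That applies to this accession. Although it is a complete mitogenome, its 16S region clusters apart from other *I. ricinus* and matches *I. acuminatus* perfectly. Since *I. acuminatus* lives in rodent burrows, you could keep the wrong species from that habitat while rejecting real *I. ricinus* from both. You would then attribute one tick's bacteria to another.

Before we book the run, please have the nymphs keyed and photographed, and keep intact vouchers from both habitats, since extraction will destroy the rest. Send a list of the species plausible at your sites. We'll replace the single reference with several independently identified 16S sequences per species, and will need identified specimens of any that lack them. We'll then build a bootstrapped maximum-likelihood tree of the exact amplicon, dropping JN248424.2 and any other misplaced reference pending verification. Add COI to the order as well. We'll profile the nymphs that cluster with verified *I. ricinus* and whose COI and morphology support that name.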